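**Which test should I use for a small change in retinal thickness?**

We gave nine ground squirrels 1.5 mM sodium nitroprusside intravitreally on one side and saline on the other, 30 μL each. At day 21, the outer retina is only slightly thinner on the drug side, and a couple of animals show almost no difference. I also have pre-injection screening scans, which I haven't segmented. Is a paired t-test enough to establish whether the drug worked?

**Best answer:** Your saline eyes may be damaged too. This dose can injure both retinas, so a between-eye test can miss real degeneration.

Segment those screening scans and calculate 1 − day-21 thickness/pre-injection thickness for every eye. Add matched squirrels given saline bilaterally, and subtract their mean loss from that of your drug eyes, counting each animal once. Repeat for your existing saline eyes, reporting them as an outcome. Evidence on how often this happens is thin, so inspect both sides for patchy lesions, masked to treatment.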